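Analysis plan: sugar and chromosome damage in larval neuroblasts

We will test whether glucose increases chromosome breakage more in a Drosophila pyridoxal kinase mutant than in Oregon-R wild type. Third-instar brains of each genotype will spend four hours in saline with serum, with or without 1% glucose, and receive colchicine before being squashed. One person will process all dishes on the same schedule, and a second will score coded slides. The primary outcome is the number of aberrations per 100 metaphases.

One of these groups combines pyridoxal phosphate (PLP) deficiency with added glucose. In that condition, roughly 40% of mitotic cells keep their spindles through standard colchicine treatment, whereas wild type and mutants without glucose lose theirs. A shared schedule will therefore give unequal arrest and may leave fewer scorable metaphases in the group that matters most.

We will include tyrosine, which roughly halves this resistance. PLP at 1 mM also improves arrest, but it suppresses breakage and will be confined to rescue controls.

1. Dissolve tyrosine at 1.7 mM (0.31 mg/mL) directly in warm 0.7% NaCl, since it is poorly soluble. Cool, then add fetal bovine serum to 10%.
2. Use this medium from the start for all four groups, adding 1% glucose where assigned.
3. Incubate the brains in 2 mL at 25°C for four hours.
4. At 2.5 hours, add colchicine to 10 µM in the same dish. After the last 90 minutes, carry out hypotonic treatment and fixation.
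5. Aim for 800 metaphases from at least eight brains per group. For each brain, calculate 100 × aberrations / metaphases. If shattered chromosomes prevent counting, report the percentage of cells with aberrations for every group.
6. Record anaphases as signs of failed arrest. Immunostain parallel brains for tubulin and calculate the fraction of mitotic cells with spindles, expecting some to remain.
7. Score an extra group of glucose-treated mutants without tyrosine and compare its breakage with that of the supplemented group.

Tyrosine has no detectable effect on breakage, so counts made without it remain usable. The evidence for this is limited, which is why step 7 is included. Resistance and its partial reversal are established for only one allele at 1% glucose, and step 6 will show how well our own stock arrests.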